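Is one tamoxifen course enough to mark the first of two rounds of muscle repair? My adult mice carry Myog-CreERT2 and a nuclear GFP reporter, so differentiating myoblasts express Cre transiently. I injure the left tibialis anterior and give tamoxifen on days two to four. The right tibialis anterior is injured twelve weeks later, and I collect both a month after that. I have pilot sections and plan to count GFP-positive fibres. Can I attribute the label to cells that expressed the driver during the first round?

Yes, provided the ordinary controls are clean.

An early dose becomes misleading when a second cohort switches on the same driver while the drug is still active. If that cohort makes more Cre, it can end up better labelled than the one you aimed at. This is a concern in embryos, where cohorts may be hours apart and one dose acts for a day or more. Your injuries are twelve weeks apart. Tamoxifen can linger for days to weeks in adults, depending on dose, but a standard short course should be long gone by then. However strongly the second round of myoblasts expresses the driver, there will be no drug to activate their Cre.

Go ahead as follows.

1. Keep your schedule, with the same dose per body weight for every mouse, so that animals are comparable.

2. Include injured mice of the same genotype given only oil, housed separately. They show how much recombination occurs without tamoxifen.

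3. Collect a few treated mice just before the second injury. Their left legs show the initial labelling, and their right legs show labelling in uninjured muscle, which also received the drug.

4. Section matching levels of each muscle, outline the fibres with laminin staining, and use identical imaging settings.

5. Divide the number of centrally nucleated fibres with GFP-positive nuclei by the total number of centrally nucleated fibres. Treat each mouse as one replicate. Score fibres because reporter protein can spread between nuclei that share a cytoplasm.

Read label above the oil control as evidence of driver expression around the time of your tamoxifen course, and use the uninjured legs to judge how much is due to repair. Recombination is rarely complete, so some unlabelled fibres will also have been repaired in the first round. You do not need another driver or a series of dosing dates.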